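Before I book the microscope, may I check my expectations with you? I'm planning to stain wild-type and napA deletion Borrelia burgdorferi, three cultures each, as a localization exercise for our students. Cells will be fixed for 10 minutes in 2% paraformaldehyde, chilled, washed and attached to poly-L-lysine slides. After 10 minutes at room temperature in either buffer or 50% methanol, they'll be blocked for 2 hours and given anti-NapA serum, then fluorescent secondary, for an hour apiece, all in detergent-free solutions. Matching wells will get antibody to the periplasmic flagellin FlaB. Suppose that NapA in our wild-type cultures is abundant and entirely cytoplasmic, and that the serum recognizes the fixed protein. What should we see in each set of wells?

The detail I notice is that methanol is your only permeabilizing step, with no detergent or lysozyme. It should disrupt Borrelia's fragile outer membrane, but could it also let antibodies into the cytoplasm? If so, NapA would appear alongside FlaB and look periplasmic.

For that to happen, making the inner membrane leaky to small molecules wouldn't be enough. Both primary and secondary antibodies, at about 150 kDa each, would have to cross the peptidoglycan and then an inner membrane whose proteins have been crosslinked. Half-strength methanol is a poor lipid extractant over ten minutes, and it doesn't digest the wall. Reaching the cytoplasm of aldehyde-fixed bacteria generally takes harsher treatment, and your later solutions add none. The flagella, by contrast, lie just beneath the outer membrane, outside both barriers. So I wouldn't expect enough cytoplasmic access to change the pattern.

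In the buffer wells, both strains should be essentially dark for NapA and FlaB, apart from occasional damaged cells. After methanol, both should show FlaB along the length of the cell. NapA should stay at background, with the wild type looking like the deletion mutant, which shows you how much nonspecific staining the serum gives.

Across all three cultures of each strain, then, expect only the methanol-treated FlaB wells to be bright. Your students will see that an abundant protein can be invisible when the antibody cannot reach it.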